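A control that pushes your measurement the same way as your treatment will make the treatment look feeble. Take mice choosing between new and familiar maze arms. You shine light into the brain to disrupt their preference, but light during testing can abolish it even without any light-sensitive protein, possibly through distraction. No deficit remains to be found.

Or take an antiviral coating on steel. Over long wet contact, the bare metal can remove much of the recoverable virus, so a good coating shows little advantage. In both cases, the control got there first.

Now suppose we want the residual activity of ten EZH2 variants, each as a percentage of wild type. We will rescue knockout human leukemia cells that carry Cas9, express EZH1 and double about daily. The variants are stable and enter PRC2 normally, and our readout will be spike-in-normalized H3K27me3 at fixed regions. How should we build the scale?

We must pick something to represent no activity, and whatever it does for itself will be charged against our variants. You might reach for empty vector. But that is our bare steel, probably maintaining some methylation through EZH1. Like the illuminated mice, it leaves less room to see an effect, and we could write off a weak enzyme as dead.

With the mice, you might need to redesign the task. Here we need only a better reference. EZH1 protein increases when EZH2 is removed and decreases when EZH2 returns, even in inactive form. So make your zero a catalytically dead rescue, such as Y731F. Sort for near-endogenous expression, confirm assembly, and check that EZH1 is comparable across rescues. In each replicate, call dead 0% and wild type 100%. The gap to empty vector has no known general size, so measure and report it separately.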